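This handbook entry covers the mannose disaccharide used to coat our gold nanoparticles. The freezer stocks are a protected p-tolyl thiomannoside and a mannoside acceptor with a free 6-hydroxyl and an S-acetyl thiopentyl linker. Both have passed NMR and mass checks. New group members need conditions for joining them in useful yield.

Keep the acceptor out until the donor has consumed the promoter. Premixing can give almost nothing, probably because the promoter also attacks the linker's thioester. Preactivation can give about 70%.

1. Stir donor (0.1 M, dry dichloromethane) over activated 4 Å sieves for 30 minutes to remove water.
2. Cool to −78 °C to preserve the activated intermediate. Add AgOTf (3 equivalents, in 1:1 ether/dichloromethane) and stir for five minutes.
3. Add exactly 1.0 equivalent of p-toluenesulfenyl chloride, because any surplus threatens the thioester.
4. **Confirm by TLC that no donor remains**, usually within ten minutes. Lingering donor or color calls for a reagent check.
5. Add acceptor (0.9 equivalent, in dichloromethane) slowly down the wall so that it arrives cold.
6. Warm to −20 °C over an hour for coupling. Once acceptor is consumed, quench with diisopropylethylamine and filter through Celite.
7. Check the mass and S-acetyl singlet near 2.3 ppm, since acceptor loss does not prove coupling.

Evidence across linkers is sparse, so try a small portion first.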